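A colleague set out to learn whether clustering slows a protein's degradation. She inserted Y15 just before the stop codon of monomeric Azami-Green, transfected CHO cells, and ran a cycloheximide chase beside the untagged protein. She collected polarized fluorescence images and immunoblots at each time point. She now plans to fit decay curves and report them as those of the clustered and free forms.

The label "clustered" needs support before these curves are fitted. With nothing following it, Y15 may assemble poorly, so both curves could describe mostly free protein and hide a real effect on turnover.

She should make two more constructs, one with Y15 and a glycine linker at the N-terminus, and one with HA between the existing tag and the stop codon. The position effect is known only from superfolder GFP, so she should compare all three at equal expression.

Counting dots will not identify the working version. Dots apparently depend on the cargo oligomerizing, and hers is a monomer. She should subtract untransfected-cell background from the parallel and perpendicular images and compute anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. Evenly fluorescent cells with r well below that of untagged and central-proline controls probably contain tiny clusters. An unchanged r points to failed assembly.

She can then repeat the chase with a construct that both lowers r and pellets from lysate, blotting total lysate so that assembled protein is counted.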